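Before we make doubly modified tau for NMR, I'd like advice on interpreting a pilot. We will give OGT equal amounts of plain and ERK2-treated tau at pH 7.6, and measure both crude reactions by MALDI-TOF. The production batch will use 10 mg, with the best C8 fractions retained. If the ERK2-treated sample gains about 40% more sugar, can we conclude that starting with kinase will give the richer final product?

Your pilot scores one step, while the product also depends on a later selection. A pretreatment can improve conversion yet make the material so heterogeneous that the best molecules can no longer be picked out.

A gain of that size is expected from heavy phosphorylation. But the resulting phosphoforms probably swamp the sugar's retention shift, so you would be counting on a further improvement that never arrives.

You can't draw that conclusion, because C8 detectably enriches O-GlcNAc tau only before phosphorylation. The net difference between routes is not well quantified, but starting with OGT preserves your ability to select, and hardly affects ERK2's phosphate count. Glycosylate for three days, collect narrow fractions, and keep those with the greatest mass gain. Desalt and recycle the rest once, then phosphorylate the combined, desalted enriched pools.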